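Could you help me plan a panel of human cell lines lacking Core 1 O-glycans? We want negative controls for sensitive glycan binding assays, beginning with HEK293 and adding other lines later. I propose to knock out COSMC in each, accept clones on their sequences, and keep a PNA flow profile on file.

Sequence alone should not qualify these clones. Both HEK293 and SH-SY5Y retain low PNA reactivity without COSMC, most likely from a little real Core 1, which could spoil a negative control.

For HEK293, inactivate COSMC2 too. This supposed pseudogene supports the remaining reactivity, and the double knockout loses it. Choose guides and primers that tell the two homologs apart. You can instead remove the synthase, C1GALT1, which is what I would do in SH-SY5Y.

For further lines, let staining decide. Digest with 100 mU/ml neuraminidase for an hour at 37 °C, then analyze by flow with 0.2 μg/ml biotinylated PNA. When the parent is bright and the COSMC clone is level with a lectin-free control, accept it and list its Core 1 as "undetectable by PNA." When the clone sits slightly higher, compare it with a verified C1GALT1 knockout from the same parent. Agreement means background, and the clone passes. An excess means some Core 1 persists, by whatever route, so put the C1GALT1 knockout in the panel.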